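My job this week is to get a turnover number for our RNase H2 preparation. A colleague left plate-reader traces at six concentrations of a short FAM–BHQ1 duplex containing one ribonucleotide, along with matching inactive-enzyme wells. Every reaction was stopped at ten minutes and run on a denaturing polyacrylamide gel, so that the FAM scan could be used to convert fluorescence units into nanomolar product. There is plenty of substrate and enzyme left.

Any error in the gel fractions will pass straight into kcat, so the weight I give the intact band comes first. Borrowing the fold increase seen in the wells would be a mistake. A denaturing run can strip away most of BHQ1's effect, likely by altering it chemically, and uncut probe may exceed half the product's molar brightness. The solution ratio could make our enzyme look several times slower than it is.

I cannot assume how far this happens with our probe, as the supporting evidence is limited. I will rerun the samples beside equimolar intact and completely digested standards, scan unstained, and subtract background. The digested signal divided by the intact signal is f. With product intensity P and substrate intensity S, the fraction cut is P/(P + f × S). Equal loads should give equal denominators.

Next I will subtract each inactive trace and scale the remainder so that its ten-minute value equals that fraction times the starting substrate concentration. Fitting the initial slopes to the Michaelis–Menten equation gives Vmax, and dividing by enzyme concentration gives kcat.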